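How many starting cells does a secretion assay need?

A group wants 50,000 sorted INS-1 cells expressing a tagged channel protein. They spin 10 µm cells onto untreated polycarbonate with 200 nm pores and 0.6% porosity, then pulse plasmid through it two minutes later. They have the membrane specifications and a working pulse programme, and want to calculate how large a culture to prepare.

A hasty calculation would treat every covered pore as a delivery route and badly underestimate the culture needed. Geometry gives

pores per cell = porosity × (cell diameter / pore diameter)² = 0.006 × (10 / 0.2)² = 15.

However, current escapes around a loosely seated cell. If a fraction s of those pores is sealed, only 15s are useful. Centrifugation supplies contact, whereas s probably depends on how quickly cells adhere. Within minutes, bare, PVP-coated and even fibronectin-coated polycarbonate deliver very little.

So first deposit about 12 nm of alumina by atomic layer deposition at 90 °C. The pores narrow to about 176 nm, but the large gain is more likely due to adhesion. That explanation is inferred, so verify the gain by measuring labelled plasmid immediately on coated and untreated membranes at the two-minute delay.

Next, reseed a known number. At 48 hours, measure the expressing fraction f and the cells recovered per starting cell r, counting directly because plasmid can cause cell loss. With sorting recovery q,

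starting cells = 50,000 / (f × r × q).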